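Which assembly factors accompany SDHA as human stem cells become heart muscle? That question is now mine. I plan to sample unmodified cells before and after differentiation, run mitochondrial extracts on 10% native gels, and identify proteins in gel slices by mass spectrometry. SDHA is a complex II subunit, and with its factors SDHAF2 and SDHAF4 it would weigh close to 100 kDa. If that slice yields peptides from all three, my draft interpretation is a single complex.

Peptides will tell me who is in the slice, but my interpretation also claims that they touch. With purified human proteins on 10% native gels, SDHA–SDHAF2 and an oligomer of SDHAF4 independently land near 100 kDa. SDHA complexes that actually contain SDHAF4 land near 150 kDa. SDHAF4 also forms a ladder when overexpressed in human hPheo1 cells, though this isn't established at natural levels like mine. If it happens here, two separate species could give me exactly the peptides I expect. Laboratories conflict on this, with some assigning bound SDHAF4 to 100 kDa, so I need to check in these cells.

1. Before cutting slices, I'll run both extracts beside purified SDHA, purified SDHAF2 and a range of SDHAF4 concentrations. The same gel gets verified preparations of SDHA with each factor and with both. Everything stays chilled.

2. I'll probe the entire length of the lanes for each protein, so that I don't overlook a higher band or free SDHA, which overlaps SDHA–SDHAF2 in purified samples.

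3. If the reference complexes are displaced from their masses, my first attempt at assignment will follow their positions. If they run true, with no ladder or overlapping free partner, I can add masses.

4. If SDHAF4 alone gives several bands, I'll denature it and look for a single band on an SDS gel stained for total protein, indicating self-association.

5. If one rung falls in my slice, I'll remove SDHA genetically and confirm that SDHAF4 abundance is similar. SDHAF4 remaining in the slice probably wasn't bound to SDHA, whereas its departure would support binding.

6. Whatever those lanes show, I'll test association by co-immunoprecipitation at both stages.

Any membrane protein among the candidates will need a standard in matching detergent and lipid before I dismiss it. I'll choose my slices from the reference lanes and report complexes where the binding evidence backs the migration.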